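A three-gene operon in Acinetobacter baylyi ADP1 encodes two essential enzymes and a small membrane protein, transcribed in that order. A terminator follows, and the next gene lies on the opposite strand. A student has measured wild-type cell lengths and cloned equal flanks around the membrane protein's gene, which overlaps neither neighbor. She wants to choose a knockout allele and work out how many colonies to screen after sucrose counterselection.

Each segregant arises by recombination in one flank, so equal flanks ideally give a mutant fraction of one half. That fraction can collapse, even for a dispensable target, when deletion removes a promoter or stabilizing sequence needed by essential genes downstream. Here the target comes last, so there is no downstream expression for a cassette to sustain. She should make the ordinary unmarked in-frame deletion. Without a fitness cost, the chance of missing it among n independent segregants is (1/2)^n. Screening eight by PCR brings that below one percent.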